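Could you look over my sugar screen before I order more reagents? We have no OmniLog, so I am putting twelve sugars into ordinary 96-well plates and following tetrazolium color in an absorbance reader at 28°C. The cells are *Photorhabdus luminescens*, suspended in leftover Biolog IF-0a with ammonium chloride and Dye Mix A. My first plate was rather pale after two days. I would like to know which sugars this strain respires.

IF-0a with ammonium is a conventional choice, but the fluid reportedly inhibits *Photorhabdus*, and tested strains cannot use inorganic nitrogen. Usable sugars can therefore look negative on any reader. Switch to ammonium-free M9 (12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂, pH 6.8), adding dye and 0.05% Casamino Acids. Score against sugar-free wells. Evidence is limited, so compare both fluids with identical cells, dye, mannose and Casamino Acids. Weaker color in IF-0a implicates the fluid.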